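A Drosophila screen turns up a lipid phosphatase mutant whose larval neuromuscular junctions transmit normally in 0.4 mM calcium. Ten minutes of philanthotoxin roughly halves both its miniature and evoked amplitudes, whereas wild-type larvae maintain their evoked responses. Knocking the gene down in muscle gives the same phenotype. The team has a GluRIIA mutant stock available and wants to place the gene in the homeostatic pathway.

**1. Why should the team first repeat the assay at 1.5 mM calcium, and how?**

Potentiation can be entirely absent in low calcium yet present near physiological levels. Neither a muscle site of action nor normal baseline transmission excludes this. Record treated and untreated larvae of both genotypes under two-electrode voltage clamp, keeping magnesium constant. Quantal content is mean evoked amplitude divided by mean miniature amplitude, and full compensation doubles it when miniatures halve.

**2. How can they tell induction from expression?**

They should apply toxin at 0.4 mM, then record immediately after changing to 1.5 mM, because induction takes only seconds to minutes. Full compensation suggests that induction succeeded. In the GluRIIA background, induction happens in the living larva, so compensation seen only in high recording calcium also implicates expression.

**3. What may they conclude?**

Recovery, supported by the switch, means that losing the gene makes expression calcium-sensitive. Failure throughout, with compensating controls, means that the gene is required across the tested range, at an unidentified stage. Either outcome is possible.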